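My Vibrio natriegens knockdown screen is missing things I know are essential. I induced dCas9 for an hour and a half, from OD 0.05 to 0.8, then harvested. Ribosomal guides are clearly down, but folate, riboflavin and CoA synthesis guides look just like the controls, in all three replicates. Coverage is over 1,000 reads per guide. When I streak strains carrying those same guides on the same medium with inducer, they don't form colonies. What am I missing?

Your screen is most likely too short. OD 0.05 to 0.8 is only four doublings. CRISPRi stops new transcription, but existing enzymes and their cofactors still have to be diluted by growth, and cells can carry enough of both to divide normally for several generations. Ribosomes limit growth almost immediately, so those guides drop first. A colony takes over twenty doublings, which explains your streaks and shows that the guides work.

Repeat for about 20 generations by diluting 1:100 into warm medium with fresh inducer three times, keeping the OD below about 0.5. Collect the starting sample and a pellet at every passage, carry at least 1,000 cells per guide through each transfer, and run an uninduced arm. Plot abundance against generations, where these guides should stay flat and then fall. Have the next flask ready, because V. natriegens overshoots quickly.

First, you could passage one strain per pathway alongside a nontargeting control to see when growth slows, and set the endpoint several doublings beyond that.

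If they stall alone but persist in the longer pooled screen, suspect cross-feeding from neighbouring cells. In that case, keep cultures more dilute or plate the library on inducer agar as well-separated colonies. Keep your current data as the early timepoint for fast-acting genes.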